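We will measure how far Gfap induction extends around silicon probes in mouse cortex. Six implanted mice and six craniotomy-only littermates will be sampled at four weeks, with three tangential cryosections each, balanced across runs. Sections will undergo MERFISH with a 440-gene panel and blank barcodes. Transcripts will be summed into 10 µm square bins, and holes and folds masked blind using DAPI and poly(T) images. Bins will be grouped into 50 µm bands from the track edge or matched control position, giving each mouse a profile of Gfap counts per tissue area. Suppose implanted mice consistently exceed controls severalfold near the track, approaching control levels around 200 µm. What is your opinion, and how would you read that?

The main technical concern is optical crowding. Gfap can become so abundant in reactive astrocytes that MERFISH spots overlap and fail to decode. Blank barcodes could look fine throughout, because they report false identifications rather than missed molecules. However, this loss would be greatest beside the track and would ease as expression falls. To create a false return to baseline at 200 µm, it would have to hide strong expression there while allowing severalfold higher counts closer in, which seems unlikely. Crowding could flatten the peak and distort a fitted decay constant, but it should barely move the point where the profiles converge.

Hypertrophy and dense cell packing could bias the assignment of transcripts to cells, but your spatial bins avoid segmentation and retain RNA in astrocyte processes. Counts per area combine astrocyte abundance with expression per astrocyte, which is appropriate for asking how far the tissue response reaches.

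Tearing around the track could dilute counts or shift the apparent edge. Blind masking deals with the missing area, and although tissue lost with the probe could shorten distances, a few cell layers would amount to less than one band. Surgery itself also induces Gfap, and baseline expression varies across the cortex, but craniotomy-only littermates sampled at matched positions account for both. With sections balanced across runs, differences in detection efficiency are unlikely to produce a gradient centred on the track in mouse after mouse.

I would go ahead as planned. I would read the result as implantation raising Gfap transcript density above craniotomy-only levels out to roughly 200 µm from the track edge, at four weeks and at the depths sampled. I am fairly confident in that extent, to within a band or so, and less sure of the exact fold increase beside the track, which may be an underestimate.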